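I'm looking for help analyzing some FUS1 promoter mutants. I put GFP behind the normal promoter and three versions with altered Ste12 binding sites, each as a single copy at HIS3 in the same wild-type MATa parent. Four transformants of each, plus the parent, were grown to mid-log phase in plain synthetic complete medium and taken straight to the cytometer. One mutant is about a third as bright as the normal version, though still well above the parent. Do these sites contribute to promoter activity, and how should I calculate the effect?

A conventional comparison of background-subtracted fluorescence will answer this. Differences of this size need extra care when pheromone has activated the pathway, because cells then change shape and gain reporter protein whichever promoter drives it. Your cultures all grew in plain medium and share one parent, so no such general gain separates them. You can proceed without scatter normalization or constitutive comparison strains.

1. Confirm that all files were collected with the same detector settings and that the signals are on scale.
2. Apply one set of gates to every sample to exclude debris and clumps.
3. Take the median GFP signal of each culture on a linear scale.
4. Subtract the parent's median from each value. This matters most for your dimmest mutant, since leaving autofluorescence in would make its defect look smaller.
5. Calculate relative activity as (mutant − parent)/(normal promoter − parent), using the mean of the normal promoter's transformants in the denominator.
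6. Use transformants as your replicates, giving four per construct. The thousands of events in a file make its median precise, but they are not independent tests of the mutation.
7. Log-transform the subtracted values and compare the three mutants with the normal promoter using Dunnett's test. Convert the differences and their confidence intervals back to ratios.
8. Plot every transformant. If one lies far from its siblings, recheck its insert and copy number.

If the reduction holds across transformants, conclude that the altered sites contribute to basal FUS1 promoter activity, and report the ratio as calculated. That reading is biologically reasonable, since Ste12 supports some FUS1 expression in unstimulated haploid cells. Name the medium and growth phase in the legend, so that readers know which conditions the result describes.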